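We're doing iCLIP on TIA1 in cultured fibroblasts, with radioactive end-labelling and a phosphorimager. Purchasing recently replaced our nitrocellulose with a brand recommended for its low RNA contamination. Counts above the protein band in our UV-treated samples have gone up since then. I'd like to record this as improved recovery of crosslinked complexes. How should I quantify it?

First find out how many counts appear without UV. Even a low-contamination brand can catch more free sample RNA, whichever label you use. Process equal irradiated and untreated cultures, transfer both to each brand, and expose them together below saturation. For your cutting window, calculate untreated counts over irradiated counts after subtracting local background. A tenth is a loosely established expectation, and a fifth or more can occur. Compare brands using irradiated minus untreated counts. Retained RNA usually leaves input-normalized eCLIP profiles largely intact, but if your iCLIP lacks inputs, compare libraries from both brands against replicate agreement.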